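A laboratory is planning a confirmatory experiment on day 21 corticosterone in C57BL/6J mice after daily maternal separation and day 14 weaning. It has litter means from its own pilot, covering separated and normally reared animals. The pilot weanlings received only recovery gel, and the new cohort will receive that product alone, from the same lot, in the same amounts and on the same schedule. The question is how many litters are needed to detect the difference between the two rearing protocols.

The pilot difference, d, reflects separation, early weaning and diet together. Replacing incomplete gel with chow could remove a nutritional contribution and erase d. Here feeding is identical, so the pilot applies and the ordinary calculation holds.

Littermates share conditions, making the litter the unit. With n litters per group and standard deviation s among litter means, the difference has standard error s√(2/n). For 80% power at two-sided 0.05, d must equal about 2.8 standard errors. Solving gives n ≈ 16 × (s/d)². Insert the pilot values, allow for their uncertainty as usual, and round up.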